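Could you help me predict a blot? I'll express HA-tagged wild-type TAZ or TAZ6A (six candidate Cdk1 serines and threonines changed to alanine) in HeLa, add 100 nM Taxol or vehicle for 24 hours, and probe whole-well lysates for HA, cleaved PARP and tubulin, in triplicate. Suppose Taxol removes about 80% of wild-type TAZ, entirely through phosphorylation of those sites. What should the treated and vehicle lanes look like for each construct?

Six alanine substitutions could change more than phosphorylation, so it is natural to wonder whether TAZ6A might simply be a differently folded, generally stable protein. For that to mislead you, the mutations would have to block a Taxol-induced degradation route that works independently of those phosphates. You have specified that the loss runs entirely through these sites, so there is no such route here. Much of TAZ is also disordered, making a large structural change unlikely. Any difference in basal turnover would affect both mutant lanes, and comparing each construct with its own vehicle accounts for that starting level. The prediction stands.

Wild-type TAZ in vehicle should give a strong HA band at roughly 50 to 55 kDa, depending on the tag. With Taxol, the signal should fall to about 20% of that level. Some of what remains may run as a slower band or smear because it is phosphorylated, so include that region when you quantify.

TAZ6A in vehicle should give a clear band at about the same position, although its intensity need not match wild type. With Taxol, it should stay near 100% of its own vehicle level and lack the shift caused by those six sites.

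Cleaved PARP, at about 89 kDa, should be faint in both vehicle lanes and increased with Taxol, particularly since whole-well lysates retain the detached, dying cells. Persistent TAZ6A may blunt that increase because TAZ can promote survival, but the size of any protection does not follow from the 80% figure and will depend partly on how many cells express the construct. Tubulin should be roughly even across all four lanes.

Across the triplicates, expect tubulin-normalised HA ratios, Taxol over vehicle, of about 0.2 for wild type and about 1 for TAZ6A.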